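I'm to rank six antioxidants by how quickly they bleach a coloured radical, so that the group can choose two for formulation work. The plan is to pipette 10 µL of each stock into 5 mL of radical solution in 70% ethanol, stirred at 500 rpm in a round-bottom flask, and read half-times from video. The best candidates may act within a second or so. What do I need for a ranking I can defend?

First I must clamp the tip at one measured distance above the liquid. A fast bleaching time includes the time spent mixing, and at this volume and speed a 3.5 cm fall mixes a drop about five to eight times faster than surface delivery. If my hand drifts between samples, I could end up ranking my pipetting.

Next I need the mixing time alone. I'll use the same solvent with methyl red and thymol blue, acidify with 2.5 µL of 0.5 M HCl, and add 10.5 µL of 0.15 M NaOH while filming at 240 frames per second. In a fixed region, I'll time the standard deviation of normalised green intensity to 95% of its approach to the final value.

I'll do four additions at the surface and four from 3.5 cm, adopting the fall if its advantage beats the scatter. Failing that, I'll repeat at double speed. Then all six antioxidants get identical settings. I'll rank those that bleach much more slowly than the flask mixes, and report the rest as too fast to separate.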